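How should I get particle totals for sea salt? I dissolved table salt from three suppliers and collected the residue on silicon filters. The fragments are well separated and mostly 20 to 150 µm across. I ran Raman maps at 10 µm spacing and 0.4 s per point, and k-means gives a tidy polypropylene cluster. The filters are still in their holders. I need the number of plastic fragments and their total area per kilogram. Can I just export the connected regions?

**Best answer:** Those totals will probably be low. Brief exposures leave weak spectra unassigned, especially at rims, so fragments shrink, split or vanish. You could lose around half the number and more of the area, though that is no correction factor.

Let a photograph supply the geometry, and use Raman for identity.

1. Photograph the flattened filter in darkfield, giving your smallest fragment over 50 pixels.
2. Blur lightly and threshold against the Gaussian-weighted local mean minus a constant. Try windows of 49 pixels for large fragments and 9 for small ones.
3. Tune against several hand-marked images for count, area and summed Feret diameters, checking misses and false detections separately.
4. Record about 20 s near each fragment's centre, well inside the material, and match it to a library. Try extra positions on a few.
5. Count confirmed plastics, sum their photographed areas and divide by the salt mass.

Labs report mixed results, so check your own loss. Overlay map and photograph, rejoin split regions, remeasure unassigned fragments, and divide mapped area by confirmed optical area.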